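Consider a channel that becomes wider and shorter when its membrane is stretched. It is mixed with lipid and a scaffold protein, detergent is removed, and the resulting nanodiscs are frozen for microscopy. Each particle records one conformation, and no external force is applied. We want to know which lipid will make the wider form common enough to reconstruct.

Tension γ favors an expansion ΔA by the factor exp(γΔA/kT). A scaffold fixes the available area A, so N lipids per leaflet each cover A/N. Retaining fewer lipids could therefore create tension, which bulk thickness does not predict. This may explain why long DSPC expands MscL in discs while thinner DMPC does not.

Accordingly, try high-melting DSPC, mixing at room temperature and extracting detergent at 4 °C. Because this reasoning is hypothetical and rests on one channel, image only after DEER distances depart from the closed prediction more than a DOPC control's do.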